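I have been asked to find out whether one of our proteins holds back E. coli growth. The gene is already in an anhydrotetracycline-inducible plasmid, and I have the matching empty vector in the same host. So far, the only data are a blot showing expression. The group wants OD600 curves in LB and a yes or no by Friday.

Ordinarily I would induce at inoculation, but that can slow even empty-vector cells while sparing plasmid-free ones. Against an inhibited control, my protein could look harmless. I will instead grow both strains in triplicate to OD600 0.5, then split them between 0.2 µg/mL inducer and solvent. Growth arrest should still show that late. My question becomes whether induction costs the construct more doublings over two hours than it costs the empty vector. This timing has limited support, so I need to see the empty vector growing equally well in both halves.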